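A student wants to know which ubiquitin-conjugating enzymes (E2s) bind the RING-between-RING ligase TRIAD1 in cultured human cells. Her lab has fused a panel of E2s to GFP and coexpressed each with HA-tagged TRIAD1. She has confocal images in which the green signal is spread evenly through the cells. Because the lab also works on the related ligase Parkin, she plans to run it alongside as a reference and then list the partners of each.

**Question 1. Does an even green signal exclude a partner?**

No. An E2 binds its ligase briefly, so a true partner fused to GFP can stay diffuse. Self-associating tags make such contacts visible by allowing many to form at once.

Parkin shows how much a tag can matter. Without endogenous Parkin, its inactive C431A mutant reaches depolarized mitochondria poorly when fused to GFP or HA, because it cannot deposit ubiquitin for PINK1 to turn into more docking sites. Fused to oligomeric Ash, or even dimeric GST, it accumulates through phospho-ubiquitin binding without that feedback.

**Question 2. How should she rebuild the experiment?**

1. Fuse Ash to each ligase, with its catalytic cysteine changed to alanine to block ubiquitin transfer. For Parkin, this is C431A.
2. Coexpress each E2 fused to tetrameric Azami-Green, so that binding builds fluorescent foci.
3. Keep the E2's own catalytic cysteine, since loaded ubiquitin stabilizes binding. Remove transmembrane anchors, which can distort organelles.
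4. Image each E2 fusion without the ligase too, because some are nuclear or punctate on their own.
5. For Parkin, image before and after depolarization in cells with intact PINK1. In each cell, divide green intensity overlapping a mitochondrial marker by total green intensity. For TRIAD1, look for foci without assuming that they will be mitochondrial.
6. Include Azami-Green alone and a binding-defective E2, such as UBE2L3 F63R. Neither should give ligase-dependent foci.

**Question 3. What would foci allow her to claim?**

They would show binding under overexpression. They would not show activation, since TRIAD1 binds E2 while still autoinhibited. Activity needs a separate test. For Parkin hits, she should verify that each E2 loads ubiquitin, then assay ubiquitination of isolated damaged mitochondria with active Parkin across tenfold enzyme dilutions. Some E2s that are recruited support little ubiquitination.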